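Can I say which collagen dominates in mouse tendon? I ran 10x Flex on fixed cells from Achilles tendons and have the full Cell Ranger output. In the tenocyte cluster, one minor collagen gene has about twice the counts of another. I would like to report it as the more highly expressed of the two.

Best answer: Check the probes first. Each total sums about three probes, which can differ over a hundredfold. A gene carried by one could read threefold below an equally abundant gene carried by three, enough to explain your gap.

From the raw probe matrix, compute each probe's mean over all real cells, including zeros. Try dropping probes below 20% of their gene's best, averaging the rest per cell, and normalizing. This isn't proven more accurate, so compare it with your totals. If the order flips, leave out the claim.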